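Exon arrays are meant to reveal which segments of a gene's message a cell keeps. Analysts compare each segment's change with that of the whole gene. But one pairing of algorithms overstates the whole-gene change, probably by favouring bright probes, so segments seem to be dropped whenever the gene becomes more active.

RNA sequencing has a related weakness. Counts are scaled to each sample's total, although many genes don't keep pace with that total, and unrelated genes can then appear to work together. Each correction trusts a benchmark that responds differently than expected.

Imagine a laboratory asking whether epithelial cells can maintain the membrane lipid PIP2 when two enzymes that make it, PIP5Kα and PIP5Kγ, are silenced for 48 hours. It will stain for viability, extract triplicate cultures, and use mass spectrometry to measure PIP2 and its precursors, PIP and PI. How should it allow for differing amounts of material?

Abundant PI is the tempting benchmark, corresponding to the whole gene or the sequencing total, and any unexpected response in it will likewise be attributed to something else. Here the trouble is biological, beyond an algorithm's reach. In at least one cell line, this silencing lowers PI while cells stay viable. Lost PIP2 can then look preserved and PIP can seem to pile up, a convincing imitation of compensation.

The laboratory should first measure PI against an added standard alone, in equally seeded, counted cultures. Only stable PI justifies the ratio, however tight the replicates. If PI falls, protein is an alternative denominator, but may be too imprecise. The answer is then "undetermined", and the next experiment is half an hour with graded doses of a pan-PIP5K inhibitor, again verifying PI.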